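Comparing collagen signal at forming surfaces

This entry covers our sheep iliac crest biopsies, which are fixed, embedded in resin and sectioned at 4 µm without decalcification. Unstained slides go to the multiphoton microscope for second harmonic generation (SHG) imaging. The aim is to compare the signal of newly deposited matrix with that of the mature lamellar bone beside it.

Labeling the brightest strip as fibril-rich mature bone gets the regions backwards. Expect deep osteoid to be brighter despite its sparse fibrils, possibly because mineral attenuates SHG.

1. Capture both regions together, exciting at 910 nm and detecting at 450–460 nm. Set the gain on the osteoid, since it should saturate first.
2. Map mineral on that same section by backscattered electrons. The band is only around 8 µm wide, so even the next section can mislead.
3. Overlay the images using osteocyte lacunae, because backscatter may miss the osteoid edge. Provisionally label the bordering band with SHG but little mineral as deep osteoid.
4. Rotate crossed polarizers to exclude superficial osteoid, which lacks birefringence.
5. Calculate (osteoid − background)/(bone − background) from neighboring areas with similar lamellar direction, since orientation affects intensity. Keep the mineralization gradient, about 10 µm wide, separate.
6. Expect a ratio above one, but estimate it across our animals because existing evidence is sparse. Use transmission electron microscopy for any claim about fibril content, which brightness cannot establish.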